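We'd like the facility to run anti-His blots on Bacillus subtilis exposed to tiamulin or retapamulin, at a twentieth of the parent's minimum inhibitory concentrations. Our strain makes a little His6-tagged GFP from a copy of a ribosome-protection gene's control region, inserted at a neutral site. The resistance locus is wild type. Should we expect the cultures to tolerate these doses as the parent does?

Using a parent's doses for a tagged strain does make us pause, since an appendage can obstruct the contacts through which a protein works. On the protection factor's own C terminus, His6 can cut retapamulin resistance about eightfold while sparing tiamulin resistance. Such a strain needs comparing with parent and knockout on every drug.

However, that effect requires the tag to be on the protein doing the protecting. Yours is on a separate reporter, and the factor reaches the ribosome unmodified. Expect the parent's tolerance, keep the planned doses, and send us the pellets with your usual untreated control.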